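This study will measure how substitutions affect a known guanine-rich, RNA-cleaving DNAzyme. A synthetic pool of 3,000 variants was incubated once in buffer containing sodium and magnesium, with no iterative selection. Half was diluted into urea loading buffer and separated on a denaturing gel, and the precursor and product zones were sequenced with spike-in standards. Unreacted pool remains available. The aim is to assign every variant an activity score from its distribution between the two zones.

Read counts record only where a variant migrated. With carried-over cations, intact guanine-rich variants can stay folded in urea and enter the product zone. Because this depends on sequence, subtracting one background value cannot correct it. Scores will therefore come from a repeat separation.

The new reaction will receive a twofold excess of EDTA over magnesium, followed by ethanol precipitation and a 70% ethanol wash. DNA will be redissolved in 7 M urea with EDTA and no added salt, held at 90 °C for five minutes, and loaded immediately onto a waiting gel, since refolding can take only minutes.

Each score will be P/(P + U), where P and U are spike-in-normalized counts from the product and precursor zones.

The prevalence of such folding is unknown. High scorers, and variants whose scores drop on repetition, will be synthesized without the ribonucleotide and run under the original conditions. A persisting fast band cannot represent RNA cleavage. Any claim of improved activity will require detection of both fragments.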